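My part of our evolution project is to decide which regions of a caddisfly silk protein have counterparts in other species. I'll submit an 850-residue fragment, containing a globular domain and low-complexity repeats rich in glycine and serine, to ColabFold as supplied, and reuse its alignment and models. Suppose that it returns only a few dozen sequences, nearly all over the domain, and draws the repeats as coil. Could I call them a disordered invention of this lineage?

I'd be claiming absence on the strength of one search, in sequence of very skewed composition. Searches can overlook plentiful matches to such sequence, probably because they are built to suppress resemblance of that kind. A structure predicted from the depleted results then tends to lack a fold.

That means my two apparent lines of evidence could be one. The empty alignment would suggest novelty, and the same emptiness would produce the coil. I'd overstate both uniqueness and disorder, and agreement among the models wouldn't protect me.

So I couldn't make the claim yet. A shallow MMseqs2 alignment doesn't show that similar sequences are absent, and Jackhmmer can find hundreds of times more for silk repeats. I'll run it against UniRef90, small BFD and MGnify, merge the hits, and begin with thresholds of 50% query coverage and 20% identity. Then I'll count non-gap sequences by position for both searches and predict again. If the repeats fill in and fold consistently, I'll report a candidate structure that depends on the alignment. I'll describe the new hits only as similar sequences, because they may share composition without sharing ancestry.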